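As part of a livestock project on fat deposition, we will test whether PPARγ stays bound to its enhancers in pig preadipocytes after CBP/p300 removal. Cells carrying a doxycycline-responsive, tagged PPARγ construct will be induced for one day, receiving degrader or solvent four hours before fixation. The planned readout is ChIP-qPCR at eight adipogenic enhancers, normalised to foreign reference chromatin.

Equalise nuclear tagged PPARγ before comparing enrichment. Immunoblot both arms quantitatively on the planned schedule and, if they differ, vary doxycycline separately until protein levels agree. Reconfirm agreement and CBP/p300 depletion in the cultures used for ChIP. Identical dosing is insufficient because losing CBP/p300 even briefly can elevate transgene output, letting surplus protein disguise poorer binding. Evidence for this is sparse, so the blot must decide for pig cells. Reference chromatin does not adjust for expression, and dividing enrichment by abundance is unreliable when binding saturates or is cooperative.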